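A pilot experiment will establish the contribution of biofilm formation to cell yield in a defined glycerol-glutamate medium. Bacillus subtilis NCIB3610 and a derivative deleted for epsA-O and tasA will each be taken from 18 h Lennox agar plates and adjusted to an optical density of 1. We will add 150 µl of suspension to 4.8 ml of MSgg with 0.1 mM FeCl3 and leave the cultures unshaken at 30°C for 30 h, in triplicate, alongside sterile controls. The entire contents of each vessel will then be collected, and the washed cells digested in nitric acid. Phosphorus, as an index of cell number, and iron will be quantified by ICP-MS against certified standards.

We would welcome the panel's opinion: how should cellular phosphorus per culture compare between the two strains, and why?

In unshaken MSgg, oxygen is soon depleted below the surface, and glycerol and glutamate support little growth without it. NCIB3610 should form a pellicle by 30 h, placing its cells at the air interface, while the matrix may also help it acquire poorly soluble iron. The mutant cannot build a stable pellicle and should remain largely submerged.

The deletions could slow growth through side effects. However, these genes chiefly encode matrix synthesis and structure, and losing them saves a biosynthetic cost. Any intrinsic defect would have to be substantial to rival oxygen limitation, which is unlikely. A shaken growth curve would confirm this.

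The medium also does more than feed the cells. Ferric chloride precipitates with phosphate, and the solid can pellet with cells, survive a simple wash and dissolve in nitric acid. Each vessel contains about 0.5 µmol of iron, enough to carry roughly 15 µg of phosphorus, with a possible addition from calcium and manganese phosphates. A few milligrams of dry pellicle cells would contain roughly 100 µg. Mineral carryover could therefore inflate the smaller mutant value and compress the ratio, but is unlikely to reverse it. Sterile controls taken through the same washes will approximate this background. It matters much more for iron, which needs an oxalate-EDTA wash before being called cellular.

Finally, collection and washing treat the strains differently. Pellicle can cling to vessel walls and retains extracellular DNA, while loose mutant cells can be lost on decanting. With whole-vessel collection and firm pelleting, these effects should be small beside the growth difference, and digestion removes any need to disperse clumps.

Cellular phosphorus per culture should be clearly higher in NCIB3610, roughly twofold to severalfold. This will mainly reflect a real gain in yield from growth at the oxygenated surface, with improved iron acquisition a possible contributor that this comparison alone cannot separate.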